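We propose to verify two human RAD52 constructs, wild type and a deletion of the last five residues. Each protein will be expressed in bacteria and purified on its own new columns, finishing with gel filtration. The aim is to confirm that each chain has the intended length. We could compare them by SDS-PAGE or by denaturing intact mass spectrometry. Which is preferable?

Review: Carryover between the proteins might worry a reader, but separate columns dispose of that. Both methods examine subunits, and so overlook differences in how those subunits are joined. This matters when activity is compared, because RAD52 deletions can favour closed rings over tighter-binding open ones and so appear defective. Reports conflict, which is why functional comparisons should check ring form by cation exchange and electron microscopy and then match it.

Here the question concerns only the chain, and denaturation releases the same chain from either ring. Ring form cannot affect the result, so the routine identity check is valid. Choose intact mass, since a difference of roughly 0.6 kDa is hard to resolve on a gel. Desalt both samples and compare their masses with the calculated values.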